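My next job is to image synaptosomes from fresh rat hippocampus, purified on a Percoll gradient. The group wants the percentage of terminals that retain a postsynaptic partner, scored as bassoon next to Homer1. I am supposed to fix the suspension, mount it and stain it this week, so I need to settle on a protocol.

My score only works if partners were joined in the brain. Synaptosomes aggregate even unfixed, more so with pelleting and time, and that could manufacture pairs. Diluting won't break them up, and an unfixed reference will contain them too. I'll drop dispensable spins, avoid pauses, and combine two separately dyed portions before processing so I can count mixed-color objects.

Fixation could add more. Pictures of crude mouse material, never put into numbers, show clumps after even quick, cold, quenched formaldehyde, and no extra ones after ethylene glycol bis(succinimidyl succinate), or EGS. Whether EGS does as well with fresh, purified rat material is an open question, so I'll view unfixed, formaldehyde and EGS portions at matched density.

After one pass through a 27-gauge needle in ice-cold PBS, the EGS portion gets 2–2.5 mM for 10 minutes, then 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Everything goes onto positively charged glass for an hour, with a check for wash losses.

Mixed colors everywhere will mean reducing handling and repeating. If formaldehyde alone adds clumps or mixed colors, I'll adopt EGS.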